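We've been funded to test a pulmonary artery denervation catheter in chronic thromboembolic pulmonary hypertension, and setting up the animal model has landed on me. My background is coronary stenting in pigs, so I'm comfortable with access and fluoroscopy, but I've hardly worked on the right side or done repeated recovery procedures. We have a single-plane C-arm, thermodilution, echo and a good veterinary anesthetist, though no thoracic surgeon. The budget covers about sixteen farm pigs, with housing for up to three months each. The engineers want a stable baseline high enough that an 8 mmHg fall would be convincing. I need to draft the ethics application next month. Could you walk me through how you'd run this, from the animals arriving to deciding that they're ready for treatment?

I'd embolize with long silk strands. They lastingly plug large arteries without surgery or drugs, and can give mean pressures near 50 mmHg. Pilot four pigs, leaving twelve for denervation versus sham.

1. Buy young males at 25 to 30 kg and acclimatize for a week.
2. Through a jugular sheath, record Swan-Ganz pressures and output under standardized anesthesia, on room air at normocapnia.
3. Exchange for a long 6 Fr sheath with a Y-connector and pressure catheter. Flush in sterile 15 cm size 0 strands singly with saline, usually 15 to 30 per session.
4. Embolize weekly during weeks 2 to 4 (left, right, left), sparing the right cranial lobe.
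5. Stop when mean pulmonary pressure exceeds 40, 45 and 50 mmHg respectively, or sooner for complete occlusion, mean arterial pressure below 60, or falling output or saturation. Keep norepinephrine connected.
6. Measure at weeks 8 and 10. Require means of at least 30 to 35, agreeing within 3 to 4 mmHg, with raised resistance and normal left ventricular end-diastolic pressure (wedging may be unreliable), then randomize.

Stability beyond week 8 and response to denervation are uncertain, so check both in the pilot, and confirm that plugs leave your ablation sites clear.

In the application, allow for at least a quarter dying or not qualifying, and define humane endpoints for right heart failure. Five per group detects 8 mmHg only if the standard deviation of the change is about 4 or less.

A milder fallback is weekly 600 to 700 micron polyethylene spheres (several thousand, in small aliquots five minutes apart) during weeks 2 to 6, plus daily L-NAME by tunneled line, increasing from 10 toward 30 mg/kg while watching systemic pressure. L-NAME alters vascular tone, so keep it identical between groups. Dextran microspheres alone avoid that confounder but give milder disease. For early catheter testing, a thromboxane analogue infusion gives adjustable acute hypertension.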